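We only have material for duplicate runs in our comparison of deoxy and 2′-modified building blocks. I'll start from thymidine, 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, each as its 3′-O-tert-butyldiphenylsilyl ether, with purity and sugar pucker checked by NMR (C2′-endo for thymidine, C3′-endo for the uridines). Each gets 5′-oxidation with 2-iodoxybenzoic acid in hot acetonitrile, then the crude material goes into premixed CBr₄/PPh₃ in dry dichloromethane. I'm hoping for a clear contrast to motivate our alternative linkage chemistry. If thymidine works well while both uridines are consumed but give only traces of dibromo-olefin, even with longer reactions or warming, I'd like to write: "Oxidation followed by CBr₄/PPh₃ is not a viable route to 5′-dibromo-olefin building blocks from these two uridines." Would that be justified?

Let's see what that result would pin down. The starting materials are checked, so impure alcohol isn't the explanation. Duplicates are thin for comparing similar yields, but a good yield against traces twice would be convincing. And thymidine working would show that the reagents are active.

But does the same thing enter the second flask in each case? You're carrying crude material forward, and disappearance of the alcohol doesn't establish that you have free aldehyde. So I'd look for a reaction partner you haven't blocked, and there's one attached to the sugar. You've silylated the 3′-hydroxyl but left the uracil bare. Thymidine gets away with a bare base, but your own NMR says the uridines have a different shape, which might bring the ring and the aldehyde together. If they react, more time or warmth needn't give you anything back. You'd have shown that these particular protected forms fail, with an ordinary remedy still untried.

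I can't prove that mechanism, and no argument on paper would tell you the remedy works. There's experimental evidence, though not much of it, that benzoylating N3 beforehand takes these two uridines from very little product to roughly half converted into isolated dibromo-olefin, using the same reagents.

So no, I wouldn't write that. I'd put your second batch of each uridine toward the N3-benzoyl compound. You'll need a temporary dimethoxytrityl on the 5′-hydroxyl, since benzoyl chloride would otherwise cap it. Take that off, then use IBX and CBr₄/PPh₃ exactly as planned, and compare the crude with the unprotected run. Expect a usable building block, and limit any claim of failure to the substrates with a free N3–H.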